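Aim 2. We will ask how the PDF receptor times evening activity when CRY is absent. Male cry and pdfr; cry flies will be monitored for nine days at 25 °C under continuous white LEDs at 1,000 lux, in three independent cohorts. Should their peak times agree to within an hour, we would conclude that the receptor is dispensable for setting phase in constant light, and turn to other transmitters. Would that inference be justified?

Review. This aim would infer that a component is unnecessary from agreement under one operating condition. Yet a system that holds steady across conditions and one that varies with them can coincide somewhere. Testing only there conceals the loss of stability, however many cohorts agree.

The steady system here is the cry fly, whose phase changes little with brightness. Without PDF signaling, phase becomes dependent on intensity, through a mechanism still unexplained. Receptor mutants peak roughly five hours late in dim light but close to controls near 1,000 lux, and cry Pdf flies actually swing from late to early. The proposed setting is thus likely to hide the phenotype and end a worthwhile line of work.

I recommend crossing genotype with intensity, using about 30 flies per group at 30, 300 and 1,000 lux, measured at the tubes, in every cohort. Specify day-two fitted peaks, since fading mutant rhythms make nine-day regressions unreliable. The main test should be a bootstrap of whether the genotype difference varies with intensity. Agreement in the present design would justify only "no phase difference was detected at 1,000 lux."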